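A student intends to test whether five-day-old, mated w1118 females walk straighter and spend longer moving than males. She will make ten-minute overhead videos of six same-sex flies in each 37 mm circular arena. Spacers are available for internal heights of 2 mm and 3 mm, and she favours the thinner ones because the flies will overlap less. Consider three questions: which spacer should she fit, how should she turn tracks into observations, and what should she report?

1. Which spacer should she fit? She should fit the 3 mm spacer for both sexes. At 2 mm, paths are less straight and flies spend more time moving in the centre. Relative to normal variation, the shift in locomotion is around 1.5 times as great in females, so the thinner spacer can change the very gap she wants to measure. Larger female bodies are only a candidate explanation, and she should not depend on picking flies of equal size.

2. How should tracks become observations? She should keep sex, genotype and treatment uniform within an arena, then average each metric over its six flies. One video gives one observation. This sacrifices individual results but largely withstands identity swaps, removing her reason for lowering the lid. Any measure of who encounters whom needs a spot check.

3. What should she report? Arena-wide means can obscure changes in males' central moving time and spacing. She should place a boundary 3 mm from the wall and present the sex comparison separately for the edge and the centre.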